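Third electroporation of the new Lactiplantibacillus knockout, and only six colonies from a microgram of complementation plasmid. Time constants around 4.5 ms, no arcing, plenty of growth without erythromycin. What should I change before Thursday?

I'd change the DNA source first, and make fresh cells alongside. Your pulse looks fine, and growth without erythromycin argues against wholesale killing. Many Lactiplantibacillus strains restrict E. coli-methylated DNA, so put the plasmid into a dam/dcm-negative strain such as JM110 today, allowing two days to get a prep. Elute in water. The benefit is strain dependent, so retain the old prep for comparison.

The next suspect is poor competence, especially if the knockout affects the envelope. Grow cells in MRS with 1% glycine, less if growth suffers badly, to an OD600 of 0.4 to 0.6. Wash in ice-cold 1 mM magnesium chloride, then 30% PEG 1500, and concentrate 100-fold in the PEG. Use them that day, pulsing 40 to 50 microliters with 0.5 to 1 microgram of DNA at 1.5 to 2 kV, 25 microfarads and 400 ohms in a 2 mm cuvette. Expect a longer time constant at that resistance.

Recover immediately in MRS with 0.5 M sucrose and 0.1 M magnesium chloride for two to three hours. Plate everything on 2.5 to 5 micrograms per mL erythromycin and wait three days, including a no-DNA control.

In the same run, put empty vector and the complementation plasmid into both parent and knockout. If only the knockout transforms poorly, its competence is the problem. If only the complementation plasmid does, suspect insert toxicity and move to a native or inducible promoter or a lower-copy vector. If everything is poor, restriction or the protocol remains likeliest. Also confirm that any plasmid used to make the knockout is cured, since it could be incompatible.

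Above all, restreak those six colonies on erythromycin today. Check by PCR for both the plasmid and the chromosomal deletion, then sequence the insert, because rare survivors can carry inactivated copies. Two or three correct clones are enough for complementation, so you may not need Thursday's electroporation at all.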